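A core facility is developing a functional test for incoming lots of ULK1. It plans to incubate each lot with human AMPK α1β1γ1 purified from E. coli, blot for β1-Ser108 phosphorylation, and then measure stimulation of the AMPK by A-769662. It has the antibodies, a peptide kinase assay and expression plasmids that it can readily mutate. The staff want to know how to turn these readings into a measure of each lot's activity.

Use α1-C176S AMPK, expressed without an upstream kinase, as the substrate. The reason follows from the three sources of Ser108 phosphate:

final occupancy = B + A + K.

Here B is acquired in the bacteria, A is autophosphorylation during the assay, and K is added by ULK1. Occupancy cannot exceed one, so K cannot exceed 1 − B.

For wild-type, expect B to be a little over one half. Much of the range is already spent, and the enzyme already responds to drug because pSer108 stabilises its binding pocket. Subtracting a blank cannot recover that range. Kinase-dead α1-D141A removes B and A but cannot report activation. C176S brings B to about zero without phosphatase treatment and remains activatable. A control lacking ULK1 then estimates what background remains:

K ≈ occupancy with ULK1 − occupancy without ULK1.

1. Replace the cysteine two residues after the conventional Thr172, and keep β1 as the partner. Do not count on ULK1 phosphorylating Ser108 in β2.
2. Blot untreated mutant and wild-type for pSer108, pThr172, total α1 and total β1, alongside CaMKK2-treated wild-type. The mutant should lack both phosphates.
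3. Confirm that A-769662 plus AMP activates it synergistically. A poor response to drug alone is expected.
4. Incubate it with MgATP, with and without ULK1. Try 30 minutes, then adjust so that lots are compared while the signal still rises linearly.
5. Verify that pSer108 appears without pThr172, and compare lots by their background-subtracted signal per minute at equal ULK1 input.
6. Measure activation by 20 μM A-769662 against the control without ULK1. Include C176S complex carrying β1-S108A, because ULK1 also modifies other AMPK sites.

The premise that B is near zero has limited support, so repeat step 2 for every substrate batch. It is unlikely to hold in hosts that phosphorylate Thr172.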